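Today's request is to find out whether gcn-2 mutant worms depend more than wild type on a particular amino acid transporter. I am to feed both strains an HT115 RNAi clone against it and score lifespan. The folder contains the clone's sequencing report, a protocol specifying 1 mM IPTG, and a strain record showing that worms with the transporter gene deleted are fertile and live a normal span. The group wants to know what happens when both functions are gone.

I will induce at the full 1 mM, because removing as much transporter as possible is what makes this test informative.

I would hesitate if the target were essential, like a tRNA synthetase. Severe depletion of such a gene can kill wild type as quickly as a sensitive mutant, and induction then has to be lowered to separate them. Here, though, the deletion strain is fertile and normally long-lived. Even complete silencing should leave wild type healthy, with plenty of room for the mutant to fall below it. Weaker induction would only leave residual transporter that might cover up a dependence.

The protocol therefore stands. Age-matched worms of each strain go onto the clone and onto empty vector, all induced alike. I will run a log-rank test between the treated groups and compare their proportional losses, using 1 − (RNAi mean lifespan / vector mean lifespan). I will also measure the transcript in both by qRT-PCR, since a negative result means little if the message is still abundant.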